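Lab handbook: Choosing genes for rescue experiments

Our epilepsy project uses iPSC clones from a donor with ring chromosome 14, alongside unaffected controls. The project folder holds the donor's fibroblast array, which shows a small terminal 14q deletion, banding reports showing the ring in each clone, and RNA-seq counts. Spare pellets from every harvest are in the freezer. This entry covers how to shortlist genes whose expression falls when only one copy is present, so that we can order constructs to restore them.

Establish what each sequenced culture contained before ranking anything. Sister chromatid exchange can leave rings dicentric or interlocked, so they break, rearrange or disappear. An iPSC clone can lose large segments while every metaphase still shows a ring and the donor's fibroblasts remain stable.

1. **Extract DNA from the same harvest as each RNA sample.** This matters most, because another passage or a sibling clone may carry a different ring. Prefer early harvests, although changes can appear by passage five.
2. **Run a copy-number array with SNP probes.** Compare it with the donor profile to find new losses and gains, which banding resolves poorly.
3. **Convert each segment's log2 ratio L to mean copies, C = 2 × 2^L.** For a simple one-copy loss, the affected cell fraction is about f = 2 − C. Calibrate against regions of known copy number, because arrays are noisy and compress signals.
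4. **Label genes one-copy or two-copy only where C fits within noise.** Intermediate values suggest mixed cultures, so model them continuously or exclude them. Mark gains separately.
5. **Inspect heterozygosity and the other chromosomes.** Two copies with homozygosity throughout chromosome 14 indicate that a duplicated normal homologue has replaced the ring, restoring the very genes you meant to rescue. Trisomy 12 or 17 can also confound expression.
6. **Compare with metaphase counts.** Marker chromosomes suggest fragmentation, but their absence does not exclude it. Follow the matched array in a disagreement, since it samples the whole culture, as the RNA does.
7. **Rank genes against measured dosage.** Shortlist those within the donor's deletion, since losses acquired in culture cannot explain the donor's epilepsy.

If a pellet is missing, keep that sample's labels provisional. Do not fill them in from expression, which would make the ranking circular. Evidence is too limited to predict which clones will change, and donor breakpoints remain usable wherever matched DNA confirms them.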